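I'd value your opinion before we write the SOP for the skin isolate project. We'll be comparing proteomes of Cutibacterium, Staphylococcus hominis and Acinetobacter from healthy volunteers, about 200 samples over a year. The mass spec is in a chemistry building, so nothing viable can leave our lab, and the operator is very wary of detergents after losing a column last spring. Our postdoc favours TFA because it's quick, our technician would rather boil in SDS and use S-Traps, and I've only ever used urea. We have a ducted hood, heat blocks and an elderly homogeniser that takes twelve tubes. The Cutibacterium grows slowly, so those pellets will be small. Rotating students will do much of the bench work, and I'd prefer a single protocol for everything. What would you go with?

I'd go with heated TFA, provided it passes a pilot. It's detergent-free, suits small pellets and avoids the homogeniser. Base the SOP on the SPEED protocol:

1. Wash pellets, remove all liquid and resuspend fully in about four volumes of neat TFA.
2. Heat at 70 °C for three minutes, since Staphylococcus and Cutibacterium have tough walls. Harsher heating risks hydrolysis.
3. Neutralise with ten times the TFA volume of 2 M Tris base, checking for pH 8 or slightly above.
4. Add 10 mM TCEP and 40 mM chloroacetamide, and heat at 95 °C for five minutes.
5. Measure protein by tryptophan fluorescence or turbidity, dilute fivefold with water, and digest overnight with 1:50 trypsin.
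6. Acidify and desalt on C18.

First, pilot all three organisms against bead beating in triplicate, comparing peptide identifications at equal loads with match-between-runs off. In S. aureus, TFA can give far fewer identifications despite complete killing and normal protein yield, and S. hominis may or may not share this weakness. Validate killing by culturing neutralised extracts with growth controls, allowing Cutibacterium 14 days anaerobically, and get biosafety sign-off.

Students will be handling neat TFA, so require the hood, suitable gloves, eye protection and supervised first batches. If that's impractical or any species loses substantial coverage, use boiling SDS, bead beating and S-Traps for everything, once killing is revalidated and the operator approves a test digest. Twelve tubes at a time is ample for 200 samples a year. Urea would also depend on your homogeniser and doesn't reliably kill.

Over the year, mix species across batches and include a frozen reference pellet in each, so you can spot differences between students.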